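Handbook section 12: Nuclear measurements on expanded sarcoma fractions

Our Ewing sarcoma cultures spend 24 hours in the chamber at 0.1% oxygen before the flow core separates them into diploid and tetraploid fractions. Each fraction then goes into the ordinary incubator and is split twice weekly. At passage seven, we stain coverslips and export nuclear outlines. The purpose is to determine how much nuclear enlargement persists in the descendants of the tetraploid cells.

1. Sort an unexposed culture too, and passage it alongside. Its diploids are your reference, because hypoxia-exposed diploids can gradually enlarge until they resemble tetraploids, hiding the effect.
2. Image every fraction after sorting, midway, and at passage seven. Evidence for this drift is narrow, so check which fractions move and that the reference stays put.
3. Report log2(area / median of same-passage unexposed diploids), which reveals enlargement in either exposed fraction.
4. Check DNA content at sorting and at use, since size cannot prove ploidy and stray tetraploids can overgrow.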